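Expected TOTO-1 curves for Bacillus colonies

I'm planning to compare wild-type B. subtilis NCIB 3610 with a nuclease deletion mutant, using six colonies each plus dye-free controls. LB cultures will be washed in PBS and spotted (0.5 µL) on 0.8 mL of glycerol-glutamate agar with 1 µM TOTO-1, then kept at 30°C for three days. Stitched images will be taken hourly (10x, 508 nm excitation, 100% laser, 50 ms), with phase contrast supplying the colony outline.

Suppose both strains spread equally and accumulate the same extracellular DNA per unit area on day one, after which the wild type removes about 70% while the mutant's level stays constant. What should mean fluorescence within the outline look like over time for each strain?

Let's put time along the bottom and background-subtracted mean fluorescence up the side. TOTO-1 is largely excluded from intact cells and becomes bright on binding DNA, so averaging within the outline gives us roughly the accessible DNA per unit area. Since the strains spread equally, colony size won't separate their curves.

Could we get a fall just by bleaching the dye? Full laser power sounds harsh, but 72 exposures of 50 ms add up to only 3.6 seconds per field, somewhat more where tiles overlap, through a 10x objective. To mimic a 70% loss over the last 48 frames, we would need to bleach about 2.5% per exposure with no replacement. That is unlikely with such brief, low-magnification illumination and fresh dye in the agar beneath. Both strains also get the same light, so appreciable bleaching would show up as a sag in the mutant too.

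Could we run short of dye? We have 0.8 nmol, which at roughly one molecule per four or five base pairs can load about 2 µg of DNA. That is several hundred million genomes' worth, so a substantial share of the colony would have to release its DNA to exhaust it. Some local depletion could soften the contrast, but it is unlikely to hide a threefold difference. As the wild type digests its DNA, the fragments diffuse away or become too short to bind dye well, and the signal falls.

So we draw both curves rising together through day one. The mutant then levels off and stays approximately flat, while the wild type peaks and declines towards roughly 30% of that level, at the pace of DNA removal. After subtracting agar background and the autofluorescence of age-matched dye-free colonies, we should finish with the mutant about three times as bright as the wild type.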